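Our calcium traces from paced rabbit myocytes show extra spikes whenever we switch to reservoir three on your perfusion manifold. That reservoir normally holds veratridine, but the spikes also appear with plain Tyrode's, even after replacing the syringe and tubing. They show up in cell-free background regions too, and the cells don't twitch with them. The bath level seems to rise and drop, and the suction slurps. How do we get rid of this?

These spikes are almost certainly optical artifacts from the changing bath level, since they appear without cells or twitches. Channel three probably flows at a different rate, making the bath fill and empty in cycles.

- Match the flows first. Collect each channel's output for a minute, then adjust reservoir height or the regulator until they agree, typically at 1 to 2 mL/min.
- If three is slow or uneven, flush and reprime its valve and manifold port, where air or deposits would survive a tubing change. Move its line to a good valve and port: a fault that follows implicates the reservoir height or venting, while one that disappears implicates the original valve or port.
- Make the suction continuous. Fix a beveled outlet at the surface, far from the imaging field, and adjust the vacuum until it draws air and liquid together with a steady hiss.

You can verify the fix without using cells. Record while switching between channels of plain Tyrode's with the room lights off, and look for a flat trace. If it still jumps, use a spare port or pump the outflow slightly faster than the inflow.

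Background subtraction may help existing recordings, but exclude events that also appear in cell-free regions. Rinse channel three thoroughly before using it for controls, because veratridine can linger.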